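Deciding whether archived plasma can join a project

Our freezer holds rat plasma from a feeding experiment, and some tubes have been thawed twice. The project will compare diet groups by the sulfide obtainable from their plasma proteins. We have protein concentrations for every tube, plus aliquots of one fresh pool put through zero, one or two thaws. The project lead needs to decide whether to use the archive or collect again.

Base the decision on alkali-labile sulfur in replicate pool aliquots. Suppressed or erratic release could hide a thawing effect, so steps 2 to 4 matter most.

1. Dilute each aliquot to 0.5 mg protein in 50 µL, since a few milligrams overload the assay. Prepare blanks, sulfide standards, albumin and albumin-spiked plasma alongside, because plasma can modestly lower recovery.
2. Add 100 µL of 0.4 M trisodium phosphate and no reductant. Ascorbate looks helpful, but alkali suffices, and ascorbate sharply cuts albumin's yield in NaOH at 80 °C. Trisodium phosphate gives steadier results than NaOH, while potassium phosphate precipitates SDS.
3. Add 50 µL of 0.5 M SDS to keep protein out of the pellet, then 15 µL of 10% zinc acetate to trap sulfide. Delaying zinc until after heating costs about four fifths of the signal.
4. Cap and shake for 45 minutes at 95 °C, so that release has time to level off.
5. Spin at 8,000 g for 2.5 minutes. Wash the pellet three times in phosphate-buffered saline to remove soluble material.
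6. Add 200 µL water, then 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. Allow 30 minutes for methylene blue to form.
7. To lower background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Evaporate the upper phase and redissolve it in 25 mM HCl.
8. Read at 663 nm, convert to nanomoles with the standards, and divide by milligrams of protein. Albumin near 270 µmol/g indicates a sound run.
9. Compare the thawing shift, including its uncertainty, with the smallest diet effect that matters. If it is clearly smaller, thawing alone need not exclude the archive. This check does not address storage time or polysulfide content.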